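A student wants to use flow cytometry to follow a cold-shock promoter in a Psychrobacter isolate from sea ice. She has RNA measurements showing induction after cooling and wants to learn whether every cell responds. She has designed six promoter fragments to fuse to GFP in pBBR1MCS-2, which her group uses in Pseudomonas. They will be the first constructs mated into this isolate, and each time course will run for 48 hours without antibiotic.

**1. Which assumption could cost her all six constructs?**

She assumes that a broad-host-range plasmid will replicate in her isolate. In some Psychrobacter strains, pBBR1MCS-2 cannot be established. Mating may deliver it, but a plasmid that is not copied cannot support a resistant colony. Switching to ColE1 is no dependable remedy. The evidence for pBBR1 failure is preliminary, laboratories differ, and the plain vector does allow complementation in at least one strain, so she must test her own.

**2. What should she build the reporters in?**

She should begin with a shuttle, such as pPS-BR, that has a native Psychrobacter replicon. It also needs an E. coli origin, a marker selectable in her isolate and an origin of transfer. If she cannot obtain one, she can amplify the replication gene, its promoter and the origin from a Psychrobacter plasmid and insert them into pBBR1MCS-2, leaving the backbone's functions intact. The module should not be closely related to any plasmid already in the isolate, because the two may be incompatible.

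**3. What should she establish before making any fusion?**

She should mate the empty shuttle into the sea-ice isolate, with plain pBBR1MCS-2 alongside if she still hopes to use it, and divide transconjugant counts by recipient counts. Colonies from the shuttle version alone implicate replication. If neither gives colonies, she should check the donors against a permissive Pseudomonas, then examine selection, restriction barriers and other replicons.

Next she should purify transconjugants and recover intact plasmid. Finally, she should grow them for 48 hours under assay conditions, plate without antibiotic and find the fraction of colonies that remain resistant. This matters in cytometry because cells that have lost the reporter can look like cells that never responded. Once a backbone is well retained, she can clone the six fusions into it.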